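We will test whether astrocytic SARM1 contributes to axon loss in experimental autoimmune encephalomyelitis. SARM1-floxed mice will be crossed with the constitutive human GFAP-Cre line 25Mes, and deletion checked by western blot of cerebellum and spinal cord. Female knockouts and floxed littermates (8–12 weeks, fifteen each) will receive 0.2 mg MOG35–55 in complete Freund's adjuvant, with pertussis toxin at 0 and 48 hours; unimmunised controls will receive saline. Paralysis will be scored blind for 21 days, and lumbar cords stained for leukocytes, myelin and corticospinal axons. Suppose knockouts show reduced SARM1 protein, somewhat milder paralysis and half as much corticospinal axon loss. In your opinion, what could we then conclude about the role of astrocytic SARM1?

The interpretation depends on which cells lose SARM1. The 25Mes human GFAP-Cre line is active in embryonic radial glia, which produce most cortical projection neurons and many oligodendrocytes as well as astrocytes. Deletion is inherited permanently, so the corticospinal neurons whose axons you are counting will very probably lack SARM1 too.

That matters because SARM1 is expressed mainly in neurons, where its NAD-cleaving activity drives degeneration of injured axons. Neuronal deletion could plausibly account for the entire halving of axon loss, and for milder paralysis, without any astrocytic contribution. Even reduced leukocyte infiltration or demyelination could follow from neuronal protection.

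Your western blot cannot separate these explanations. This driver also recombines in cerebellar granule neurons, and spinal cord lysate contains descending axons, so reduced protein could be largely neuronal. Floxed littermates do not resolve this either.

You could conclude that deleting SARM1 in the GFAP-Cre lineage protects corticospinal axons and eases disease, but not that astrocytic SARM1 contributes. I think protection within the neurons themselves is the likelier explanation. To test astrocytes, use Aldh1l1-CreERT2 with tamoxifen in adulthood, treating floxed controls identically and allowing a washout before immunisation. Confirm deletion in sorted spinal astrocytes and retention in layer V motor cortex neurons, and ideally include a neuron-specific knockout for comparison. Protection that persists with neuronal SARM1 intact would support your hypothesis.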